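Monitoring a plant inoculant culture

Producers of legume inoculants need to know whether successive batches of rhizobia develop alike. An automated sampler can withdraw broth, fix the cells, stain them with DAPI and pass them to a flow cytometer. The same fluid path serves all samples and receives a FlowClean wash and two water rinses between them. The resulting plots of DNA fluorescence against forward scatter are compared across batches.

Such comparisons require a wash that leaves the next sample unaltered. The appropriate starting point is one volume of FlowClean in 99 volumes of ultrapure water, passed over every sample-contacting surface after each measurement and followed by two ultrapure water rinses.

Greater strength brings risk without dependable benefit. Undiluted cleaner leaves nearly as many cells behind as water does, and at either full or one-tenth strength it can deform the fingerprint, making a normal batch look abnormal. The likely cause is residual protease and detergent acting during staining.

Even a 1% wash lets roughly 1–4% of one sample's cell concentration appear in the next. A specification of 0.1% is therefore unrealistic, and faint populations may belong to the preceding sample.

Because experience covers few organisms, each laboratory should verify the wash. About ten cultures are processed, each followed by a water blank, and each blank's cell concentration is expressed as a percentage of its culture's. Fingerprints are also compared with manual and water-washed controls. The preferred solution is the weakest that approaches minimum carryover while keeping patterns within replicate variation.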